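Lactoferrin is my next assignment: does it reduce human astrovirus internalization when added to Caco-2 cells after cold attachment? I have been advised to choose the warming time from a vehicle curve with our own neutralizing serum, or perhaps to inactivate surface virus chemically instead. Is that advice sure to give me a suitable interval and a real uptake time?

For the interval, yes. A curve with a clean zero and warmed points on both sides of 50% locates half-escape for our serum. Borrowing cannot promise that, since in this cell line one astrovirus is halfway through genome release at about 45 minutes but can need two hours to reach half-escape.

I will set up vehicle wells with and without serum at 0, 30, 60, 120, 180 and 240 minutes, take their focus ratios, and interpolate. A missed crossing or an unfinished rise means more time points. A dirty zero means repeating with better neutralization or chilling.

For real uptake time, no. Even perfect neutralization at zero tells me only that the serum stops attached virus. Chemical inactivation is what I would try first if I needed that number, but it has not been shown to come closer to the truth.

My question is comparative, so escape time will serve. I will test lactoferrin around the vehicle half-time, hold the serum step constant, and check its fold effect against neutral red genome release.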